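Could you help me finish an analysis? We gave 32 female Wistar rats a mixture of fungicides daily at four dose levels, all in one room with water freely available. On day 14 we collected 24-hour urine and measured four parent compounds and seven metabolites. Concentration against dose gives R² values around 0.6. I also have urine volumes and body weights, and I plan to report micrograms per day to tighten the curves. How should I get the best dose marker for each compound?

Keep concentration as your default, because converting could weaken most of your eleven curves. Shared housing and full-day collection probably removed much of the dilution already. Multiplying by volume adds collection error while leaving differences in absorption, metabolism and assay recovery. Lipophilic compounds are the likeliest losers, and even polar metabolites may gain only a few hundredths in R², or lose. The evidence is limited, so test each analyte.

First plot volume against dose, since a trend means conversion changes the signal too. Calculate amount as concentration times volume, also per kilogram if you dosed that way and weights differ.

Using detected values, subtract dose-group means from log concentration and log volume. Regress the concentration residuals on the volume residuals. Conversion reduces log-scale scatter only if the slope is below −0.5.

Then fit both measures against dose in the same rats, and bootstrap rats within groups for an interval on the R² difference. Switch only for a convincing gain. Finally, check rank correlation and adjacent-group separation, because your 0.6 could partly reflect flattening at high doses.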